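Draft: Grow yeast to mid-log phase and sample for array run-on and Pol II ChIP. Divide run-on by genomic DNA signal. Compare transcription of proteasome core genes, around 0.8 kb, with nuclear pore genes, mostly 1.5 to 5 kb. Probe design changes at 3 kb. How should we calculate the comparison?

Comments: These sets differ in a physical trait, and if that trait boosts the readout, one set gets unearned credit. Likewise, a bacterial mutant that immune cells ingest more readily probably looks more stimulating than it is.

Here shortness inflates the proteasome genes. Normalized run-on decreases with ORF length more steeply than ChIP does, even within one probe design. Treat the excess as an artifact:

1. Convert both assays' log2 values to z-scores over all shared genes.
2. Split the genes at 3 kb.
3. In each class, fit both assays against length by lowess, starting with a 20% span.
4. Subtract the curve difference, run-on minus ChIP, from each run-on score, and then compare the sets.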